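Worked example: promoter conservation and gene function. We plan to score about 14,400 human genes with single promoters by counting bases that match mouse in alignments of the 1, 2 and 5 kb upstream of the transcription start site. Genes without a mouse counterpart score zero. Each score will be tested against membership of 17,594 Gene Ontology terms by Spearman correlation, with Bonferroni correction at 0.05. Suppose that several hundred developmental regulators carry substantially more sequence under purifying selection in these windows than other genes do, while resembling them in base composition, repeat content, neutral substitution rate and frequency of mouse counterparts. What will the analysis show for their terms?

Their terms will show positive correlations with promoter conservation, and the broad developmental and regulatory terms containing many of these genes should remain significant after correction.

Purifying selection preserves bases, so these promoters will have more matches to mouse and rank higher. Composition, repeats, neutral rate and the frequency of zero scores are similar between the groups, so none of them should create or cancel the difference.

Could the correction be too severe? Dividing 0.05 by 17,594 gives about 3 × 10⁻⁶, which with 14,400 genes requires a correlation of only about 0.04. For a term with 300 members, that corresponds to a shift of roughly 0.3 standard deviations in rank, which a substantial excess of conserved sequence should comfortably exceed. Correcting for all three windows barely changes this.

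The coefficients will look small because members are a small fraction of all genes, and terms with only a few members may miss the threshold. Expect a cluster of overlapping significant terms for development and its regulation.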